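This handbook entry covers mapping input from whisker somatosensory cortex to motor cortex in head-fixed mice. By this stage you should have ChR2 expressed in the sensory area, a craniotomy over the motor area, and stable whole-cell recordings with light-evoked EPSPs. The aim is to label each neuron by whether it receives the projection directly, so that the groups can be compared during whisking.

A map made with the slice recipe may count relayed responses as direct, because micromolar tetrodotoxin (TTX) on the surface may not silence deep neurons.

1. Measure EPSP onsets using 2 ms flashes of about 20 mW across 400 µm. Dim light delays direct responses.
2. Apply 1 mM TTX topically, leaving out 4-aminopyridine. Strong light sustains direct release in vivo, so this convulsant is unnecessary.
3. Inject current and confirm that spikes are gone, which shows that the drug has arrived.
4. Repeat the flashes and label cells with remaining EPSPs as connected, since relays need spikes. Label the others "no detectable direct input", as weak contacts may be missed.
5. In a subset, abolish the response with topical 20 mM NBQX and 30 mM AP5 to show that it is synaptic. Inspect sections for local ChR2-positive somata, which could imitate the projection.
6. From roughly 15 cells, choose the pre-drug latency that best divides the groups, expecting about 5 ms. This permits drug-free classification during whisking under unchanged illumination. If the groups overlap substantially, continue with TTX.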